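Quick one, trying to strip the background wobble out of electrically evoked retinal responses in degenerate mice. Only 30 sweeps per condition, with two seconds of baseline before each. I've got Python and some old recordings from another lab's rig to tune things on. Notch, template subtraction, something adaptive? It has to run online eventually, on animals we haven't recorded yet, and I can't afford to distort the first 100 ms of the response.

Use a forecast from each sweep's own baseline. Fit an autoregressive model to the two seconds before the stimulus, project it forward and subtract. Since it never sees the response, it cannot ring or absorb it as a notch or continuously adapting filter can. A fixed template fails because phase and frequency wander.

Downsample a copy of the baseline causally to about 200 Hz, allowing for filter delay, and start at order 20 with Burg's method, available in statsmodels. Upsample the forecast and subtract it from the raw trace. Expect the benefit to fade within a few cycles.

Use the old recordings to debug, but do not fix the frequency from them, since strain, age, temperature and anaesthetic can all move it. Ask whether that lab used urethane, which can make the rd1 rhythm slower and much more regular than under ketamine/xylazine, flattering your forecast. Collect a minute or two without stimulation from each new animal, forecast at sham stimulus times, and enable subtraction only if it reduces error over the next 100 ms. Add a known waveform to check that amplitude and latency survive.

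The catch is that stimulation may reset the rhythm, in which case you subtract an oscillation that is no longer there. Sort sweeps by prestimulus phase and see whether the residuals differ, and always save the raw data. If forecasting fails, jitter stimulus timing and simply average, which cuts unlocked wobble about 5.5-fold over 30 sweeps.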